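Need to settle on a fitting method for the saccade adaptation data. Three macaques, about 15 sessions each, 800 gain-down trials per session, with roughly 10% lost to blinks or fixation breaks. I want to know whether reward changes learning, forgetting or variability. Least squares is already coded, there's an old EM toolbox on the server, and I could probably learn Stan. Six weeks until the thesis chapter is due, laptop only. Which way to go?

I'll fit a state-space model by maximum likelihood with a Kalman filter. It's a small extension of my existing code, runs on a laptop, and separates state noise from execution noise, which least squares on the learning curve can't. The EM toolbox is only worth using if it handles missing trials, and Stan can wait unless session estimates prove unstable enough to need pooling.

I'll fit learning, retention and both noises per session, starting with one rate, logit and log transforms, and about 20 starting points. Lost trials stay in sequence with the measurement update skipped, and with no error-driven learning if the stepped target wasn't seen. Reward effects get estimated within each monkey, bootstrapping over sessions, since three animals can't support much of a population claim.

The main risk is that learning and forgetting trade off when there are only gain-down trials. So week one goes on coding, then simulating a reward effect on each parameter in turn to see whether it comes back in the right place. Weeks two and three are for fits and residual checks, including peak velocity as a sign of fatigue, leaving three for writing. If recovery fails, I'll use least squares to report initial slope, asymptote and detrended SD, and say that learning and forgetting couldn't be separated.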